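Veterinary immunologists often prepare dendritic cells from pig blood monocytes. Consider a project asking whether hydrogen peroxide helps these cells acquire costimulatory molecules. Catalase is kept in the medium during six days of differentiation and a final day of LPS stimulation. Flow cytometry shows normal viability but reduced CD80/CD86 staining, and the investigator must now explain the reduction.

Inferring that the cells lack oxidants assumes that their production stayed constant all week. That assumption can fail. In the corresponding human cultures, removing about a third of the external peroxide can leave the internal oxidant signal over half as high again. The evidence is narrow and the proposed compensation unproven, so the direction in pigs must be measured.

Begin with two readings from each culture. Determine supernatant H₂O₂ with Amplex UltraRed and peroxidase, and cellular oxidant signal with CellROX. Express the latter for each animal as treated divided by untreated median fluorescence, after subtracting the respective unstained backgrounds. Brighter cells are compatible with successful scavenging.

The decisive step is to suppress intracellular oxidants in both catalase and control cultures. Compare vehicle with MitoQ and with DPI, titrating from 20 nM and 10 µM respectively for reduced signal and preserved survival. Restored CD80/CD86 implicates an oxidant increase, while imitation or enhancement of catalase's effect favours a decrease. Because CellROX detects several oxidants and DPI inhibits several flavoproteins, neither outcome identifies the molecule or its source.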